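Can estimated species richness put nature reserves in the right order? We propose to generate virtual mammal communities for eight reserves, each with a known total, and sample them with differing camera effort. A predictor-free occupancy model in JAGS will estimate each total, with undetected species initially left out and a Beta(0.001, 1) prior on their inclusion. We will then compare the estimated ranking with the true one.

Verify richness from contrasting starts before ranking. Here the most completely surveyed reserves produce the worst R-hats, so automatic filtering would tend to discard the best inventories, and longer sampling may not rescue them.

Whenever richness R-hat remains above 1.1, add a chain with undetected species initially included and burn-in unchanged. Tabulate each chain's totals, and examine community occupancy and detection parameters separately. Report reserves with stuck or start-dependent chains as unresolved. Rank a flagged reserve, showing its R-hat, only when those parameters converge and all chains remain near the observed count, barring momentary departures.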